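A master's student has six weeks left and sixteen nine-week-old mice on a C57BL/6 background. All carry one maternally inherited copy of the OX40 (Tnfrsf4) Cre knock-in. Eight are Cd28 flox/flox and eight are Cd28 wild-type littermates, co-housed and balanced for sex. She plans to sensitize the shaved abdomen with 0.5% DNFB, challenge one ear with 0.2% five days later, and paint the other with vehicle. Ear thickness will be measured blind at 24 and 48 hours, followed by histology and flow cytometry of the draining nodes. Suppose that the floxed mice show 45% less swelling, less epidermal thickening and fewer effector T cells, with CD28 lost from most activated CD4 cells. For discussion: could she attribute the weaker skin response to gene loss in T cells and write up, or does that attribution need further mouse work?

We should start with the Cre allele, because the knock-in also disrupts one copy of OX40, itself a costimulatory receptor. That could weaken a skin response, but both groups carry it, so neither reduced OX40 nor Cre toxicity explains the difference. Germline recombination is a concern with this driver mainly through the father, and ours came through the mother. Littermates, co-housing and sex balance cover the ordinary background differences.

Next we ask where else Cre acts. It is active in regulatory T cells, but losing CD28 there should weaken suppression and increase swelling, the opposite of our result, and those are T cells anyway. Some innate lymphocytes can express OX40, but an alternative explanation needs them both to delete the gene and to depend on CD28 enough to drive this phenotype. Nothing here points that way, whereas we have CD28 loss in activated CD4 cells and fewer effectors. Could the loxP sites themselves lower expression? That would still principally affect T cell CD28, so it would change the timing of the defect more than our attribution.

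Then there are the treatments. DNFB is an irritant as well as a hapten, and the vehicle and shaving can disturb skin, but both groups get the same exposure. The vehicle ear accounts for baseline thickness and solvent effects, and we have little reason to expect this deletion to change direct irritation. Blinded measurements, histology and node counts also agree.

So, assuming the 45% difference is statistically sound, we can be fairly confident in attributing it to CD28 loss in T cells. We should describe it as deletion in OX40-expressing cells, without claiming a purely CD4 effect or a particular phase of the response, since CD8 cells contribute to DNFB reactions and some may also delete. She should write up, with no further mouse work.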